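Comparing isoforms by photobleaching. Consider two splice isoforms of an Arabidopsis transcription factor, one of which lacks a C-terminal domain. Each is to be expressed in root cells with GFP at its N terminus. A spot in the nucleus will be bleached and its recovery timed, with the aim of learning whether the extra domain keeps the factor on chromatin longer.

Make four fusions, placing GFP at either end of each isoform, and compare recovery at similar expression levels. An identical tag can affect two proteins unequally. In one DNA-binding enzyme, an N-terminal affinity tag impairs binding only in the shortened form, which untagged is inferior only on longer DNA. GFP position also changes that deletion's apparent effect in cells overexpressing a deregulated form.

Plant factors need their own check, so also titrate untagged isoforms against their site in several duplex lengths. Credit the domain with longer residence only if both GFP orientations support it.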